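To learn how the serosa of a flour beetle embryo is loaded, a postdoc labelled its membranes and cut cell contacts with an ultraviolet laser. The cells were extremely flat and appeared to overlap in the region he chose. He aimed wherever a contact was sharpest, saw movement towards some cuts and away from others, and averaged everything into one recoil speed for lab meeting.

Put a second colour on the nuclei and repeat the cuts at contacts with no nucleus underneath. Select each site from a fresh stack, counting neighbouring cells' nuclei too, and leave a margin based on the damage seen in practice shots.

The reason is that a sharp contact in a flat, overlapping sheet can lie directly above a nucleus, and a membrane label does not directly show nuclear injury. In the Drosophila amnioserosa, such injury is associated with outward movement where cuts ordinarily move inward. His average could therefore blend a real response with an artefact of opposite sign. For now, his outward cases remain unexplained.

Whether beetles behave this way is not established, and he can check by purposely placing some cuts above nuclei. He should reimage after every shot, classify damage with the movement concealed, and tabulate hits against direction, keeping the groups apart when reporting speeds. If contacts still spring open with nuclei intact, tension is a reasonable reading. If the nuclei prove to lie well below the damage, the concern largely recedes.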